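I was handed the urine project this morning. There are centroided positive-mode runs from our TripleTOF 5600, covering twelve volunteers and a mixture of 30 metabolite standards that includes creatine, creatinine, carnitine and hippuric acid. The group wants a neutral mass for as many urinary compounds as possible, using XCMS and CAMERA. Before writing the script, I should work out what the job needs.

These signals arise when a compound leaves the column and ionizes in several forms, often a strong [M+H]+ with fainter adducts and fragments. CAMERA works back from the spacing between them, so one ion alone tells it nothing.

That makes the faint ions my priority. By default, centWave throws away traces that fail to reach 100 in three scans, and our intensities can be that small. I could find nearly every protonated standard and still have about half without a partner. Dropping `snthresh` would be useless, as the prefilter gets there first.

I will begin by writing down co-eluting companions from the raw spectra, across the gradient and intensity range. Early eluters need particular attention.

My first run will use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, once I have checked our peak widths. I should budget for extra time and a table two or three times larger. Then I will step up the prefilter and `snthresh`, stopping before listed ions disappear. Automatic tuning that ignores the prefilter would miss the problem.

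For grouping, I will use `groupFWHM` and see whether adding `groupCorr` helps or hurts. An adduct's profile may not match its parent's, so separated pairs mean I need a lower cutoff.

My score is the number of correct masses. I will sort failures into undetected companions, wrong groups and missing rules. Anything unannotated stays as a possible [M+H]+, and I can try findMAIN or mzAdan if I have time to vet their extra suggestions.

I must also overlay chromatograms so that creatinine does not pass as dehydrated creatine, and question potassium adducts reading about 9 mDa light, which could be [M+Ca-H]+.

The evidence behind these settings is slim, so I will compare the prefilter on and off in both mixture and urine. Good recovery will not tell me my false discovery rate or precision.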